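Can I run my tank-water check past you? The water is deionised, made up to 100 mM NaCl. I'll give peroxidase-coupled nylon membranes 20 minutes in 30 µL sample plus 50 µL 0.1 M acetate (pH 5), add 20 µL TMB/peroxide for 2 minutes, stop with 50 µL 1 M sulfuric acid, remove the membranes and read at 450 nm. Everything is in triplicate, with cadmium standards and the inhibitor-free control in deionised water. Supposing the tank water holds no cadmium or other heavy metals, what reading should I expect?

Let's write down what differs between the tank wells and the control wells, which is only the salt. We dilute 30 µL of 100 mM NaCl into 80 µL, giving about 38 mM during the incubation, and then into 100 µL, giving 30 mM while the colour develops. Since the assay reads any lost activity as cadmium, we should ask whether that much salt can slow the enzyme.

Chloride can bind the haem of horseradish peroxidase, which is presumably what we have, but it binds weakly and mainly under more acidic conditions. To lose a substantial share of the activity, we would need half-inhibition at tens of millimolar. At pH 5 we would expect that to take far more, roughly hundreds of millimolar or above. Chloride is also not an effective competing substrate for this enzyme, so it won't use up our peroxide.

Next we can look at the general effect of salt on the enzyme and membrane. The acetate is 50 mM in the final reaction and already contributes roughly 30 mM of ionic strength, so we go from about 30 to 60 mM. That is mild for an enzyme routinely handled in 150 mM saline. It won't appreciably shift the buffered pH or strip off coupled enzyme, and any change in TMB turnover is likely to be small. The acid does create conditions where chloride binds better, but by then we have stopped the reaction anyway.

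So we should expect a full yellow colour, with an absorbance at 450 nm about the same as the deionised-water control, probably within roughly 10% and comparable to the scatter between membranes. The absolute value depends on enzyme loading, but we would read it as approximately 100% activity, with cadmium below the detection limit.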